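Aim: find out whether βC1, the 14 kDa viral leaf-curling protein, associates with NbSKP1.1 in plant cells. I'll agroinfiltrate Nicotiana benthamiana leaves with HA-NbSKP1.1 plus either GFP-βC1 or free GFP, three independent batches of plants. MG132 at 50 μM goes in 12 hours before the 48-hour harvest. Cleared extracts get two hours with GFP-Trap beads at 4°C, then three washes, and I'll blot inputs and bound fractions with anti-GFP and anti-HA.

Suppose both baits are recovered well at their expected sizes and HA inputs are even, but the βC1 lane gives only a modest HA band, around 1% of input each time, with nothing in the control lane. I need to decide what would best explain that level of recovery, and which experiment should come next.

Start with how much HA-NbSKP1.1 could realistically come down. It is overexpressed, and SKP1 has many other partners, including cullin and numerous F-box proteins, so only a fraction will be available to βC1. Extraction then dilutes the complexes, and any with lifetimes of minutes or less will be partly lost during washing. Recovering around 1% is ordinary under those conditions and says little about affinity or occupancy in the cell.

Nonspecific carryover could give a band that size, but the empty control lane, with good GFP recovery and even inputs, argues against binding to the beads or tag. Stickiness of βC1 itself remains possible, though nothing here points to it.

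The other question is whether the proteins meet only after lysis, during the two hours on beads. That would matter for your claim about cells, but both are expected in the cytoplasm and nucleus, where they are far more concentrated than in the extract, so it is the less likely explanation. MG132 may increase their abundance, but it is present in the control too.

I would read this as a reproducible association, with modest recovery explained by competition and dissociation, although it could be bridged by another protein. Next, test it in intact leaves by FRET-FLIM between GFP-βC1 and mCherry-NbSKP1.1, without MG132, using donor-only and unrelated-acceptor controls. Split luciferase is a reasonable substitute if you lack lifetime imaging. If that is positive, a pull-down with purified proteins will tell you whether the binding is direct.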